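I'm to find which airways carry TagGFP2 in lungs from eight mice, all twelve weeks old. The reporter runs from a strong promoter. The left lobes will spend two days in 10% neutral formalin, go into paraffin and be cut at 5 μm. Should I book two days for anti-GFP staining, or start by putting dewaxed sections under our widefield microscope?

My only reason for staining would be a belief that the preparation erases the signal. But when something starts out plentiful, most of it can be lost and the rest still be detected. Ubiquitin's supposedly fragile link to cysteine is like that: given ample material and no reducing agent, enough can outlast boiling and digestion for mass spectrometry to identify it.

My cells should be packed with TagGFP2, which can stay visible in lung after this processing. Staining first might waste two days, and heat retrieval could destroy whatever glow remains.

So I'll look first. I'll melt the wax at about 60°C, clear twice in xylene for 3 minutes each, rehydrate and mount in aqueous antifade with DAPI. A reporter-negative lung gets the same exposure. Survival varies between labs, so I'll check one known positive against an immunostained adjacent section, and save neighbours from the rest to stain wherever the signal is weak or absent.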